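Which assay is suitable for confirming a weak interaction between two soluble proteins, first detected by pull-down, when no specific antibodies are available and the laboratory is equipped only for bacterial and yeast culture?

A yeast two-hybrid assay is the best fit. It needs no antibodies, is independent of the pull-down, and can detect interactions in the micromolar range because there are no washes and reporter expression amplifies the signal.

1. Clone each protein into both GAL4 vectors, such as pGBKT7 and pGADT7, since often only one orientation works.
2. Cotransform a reporter strain such as Y2HGold and select on -Leu/-Trp. Include a known positive pair and each construct with an empty and an unrelated partner.
3. Spot tenfold dilutions from at least three separate transformants on -Leu/-Trp/-His with 0, 1, 2.5 and 5 mM 3-AT, and read after three to seven days at 30 °C. Adenine selection may be too stringent for a weak pair. If growth is absent or varies between clones, patch 50 to 100 colonies individually per pair and control and compare the fractions that grow, since a real interaction sometimes activates the reporters in only a minority.
4. Look for growth above the controls that recurs in an independent transformation, ideally lost with an interface mutation. Antibodies to the vectors' Myc and HA tags can verify expression.

If both proteins autoactivate or are toxic in yeast, use the bacterial adenylate cyclase two-hybrid system (BACTH). It is also preferable for yeast proteins, which endogenous partners could bridge. Split fluorescent proteins can trap weak complexes, but their self-assembly makes them less convincing as confirmation.

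A negative result would not refute the pull-down. In that case, or if an affinity is needed, take purified proteins to a facility for microscale thermophoresis or calorimetry.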